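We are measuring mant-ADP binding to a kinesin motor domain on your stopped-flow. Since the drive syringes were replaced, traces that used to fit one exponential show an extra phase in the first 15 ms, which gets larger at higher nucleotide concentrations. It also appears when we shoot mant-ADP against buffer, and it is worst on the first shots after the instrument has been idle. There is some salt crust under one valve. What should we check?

Check the crusted valve and the syringe connection beside it first. A leak there can admit air or let solution creep between shots, so that the trace starts with stale or poorly mixed liquid. Since the phase appears without kinesin, it is an artefact, and it would naturally grow with the amount of fluorophore.

Work through these in order:

1. Find the leak. Clean off the salt, dry the area, load water and apply gentle pressure with the flow blocked. Look for plunger creep or dampness on a tissue. Reseat the syringe without overtightening, and have the seal or valve replaced if it still weeps.

2. Purge trapped air, which clings to new syringes and causes erratic early signals. Work degassed buffer back and forth between the loading and drive syringes, then flush the cell and stop syringe.

3. Check the drive. Both syringes should be the intended size, with both plungers touching the ram before firing. If the size changed, reset the pressure and shot volume according to the manual. If a larger shot removes the phase, old solution was not being cleared.

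4. Check the temperature. Make sure circulation around the syringes was restored, and allow five to ten minutes after loading, since mant fluorescence is temperature sensitive.

The quickest way to separate these is to put the same mant-ADP solution in both syringes. If the phase vanishes, it depends on a concentration difference, pointing to leakage, carryover or uneven drive. If it persists, suspect bubbles or temperature. Spikes with buffer alone favour bubbles, while improvement with everything at room temperature favours a thermal mismatch.

After the repair, your highest mant-ADP concentration against buffer should be flat beyond the dead time, following the usual two or three priming shots. Repeat after ten minutes idle, then confirm a previously measured kinesin rate. If the phase remains, send the traces to the service engineer.

Plan to repeat the affected measurements. Trimming 15 ms may rescue slow traces, but at 100 per second it discards nearly 80% of the binding amplitude.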